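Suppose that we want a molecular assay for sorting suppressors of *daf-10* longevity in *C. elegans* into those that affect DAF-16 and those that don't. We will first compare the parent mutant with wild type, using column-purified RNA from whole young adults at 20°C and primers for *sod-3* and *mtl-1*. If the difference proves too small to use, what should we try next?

Before refining the measurement, notice that it accepts only one kind of evidence. A signal that depends on both an activity and a second condition stays weak whenever that condition fails. Microscopists meet this when they judge motor binding to microtubules by diffraction: the signal also needs regular order, and a dense but floppy coat looks sparse.

Here DAF-16 activity corresponds to binding, and induction of the chosen genes to order. More RNA or new primers would probably just confirm the flat result, tempting us to abandon a workable project.

Although *daf-10* longevity largely requires DAF-16, young adults do not induce these reporters. The signature is chiefly a drop in repressed targets, an asymmetry that remains unexplained. Return to the same cDNA and measure *dod-24*, *dod-17* and C32H11.4, expecting about a quarter of wild-type levels. Use several reference genes and at least three biological replicates, keeping separate averages for induced and repressed classes. Since DAF-12 also controls these genes, compare *daf-16* and *daf-12* nulls with their respective *daf-10* doubles. Sort the suppressors using those transcripts whose repression is significantly reduced by loss of *daf-16*.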